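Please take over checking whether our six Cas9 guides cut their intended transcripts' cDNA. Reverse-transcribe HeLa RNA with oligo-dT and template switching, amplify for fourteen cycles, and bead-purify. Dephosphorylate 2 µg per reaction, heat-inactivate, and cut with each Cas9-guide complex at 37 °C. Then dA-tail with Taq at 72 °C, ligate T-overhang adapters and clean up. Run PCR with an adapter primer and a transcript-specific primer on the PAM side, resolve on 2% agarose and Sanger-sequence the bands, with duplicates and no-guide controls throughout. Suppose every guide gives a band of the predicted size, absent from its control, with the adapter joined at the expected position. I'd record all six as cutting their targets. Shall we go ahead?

The main question is whether a cDNA molecule could acquire an adapter at the predicted position without Cas9 cutting there. Truncated reverse transcription and handling will produce stray ends, but dephosphorylation leaves these poorly ligatable, whereas Cas9 subsequently exposes fresh 5′ phosphates. Any ends that escape the phosphatase should also appear without guide, and would have no reason to cluster three bases from the PAM. Mispriming is similarly hard to reconcile with a guide-dependent band containing the correct junction.

After cleavage, the DNA tends to stay clamped in Cas9, which could hide it from the ligase. Here, though, it next passes through 72 °C, which should unfold ordinary SpCas9 and free the ends for tailing, while the long cDNA duplex remains paired. Surviving phosphatase could strip the new phosphates, but you inactivate it first. Both failures would also remove bands, so neither undermines a positive result.

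The molecule being cut is a spliced, amplified copy, and fourteen cycles should provide the double-stranded substrate Cas9 needs. It lacks introns and chromatin, so it may not predict editing in cells, but your question concerns cDNA. The final PCR can also produce a strong band from a small cleaved fraction, and it does not look for cuts in other transcripts. Those limits would matter for ranking efficiency or claiming specificity, neither of which you propose.

I would go ahead as planned. If each guide gives the predicted band and junction, with nothing corresponding in its control, I would be very confident in recording all six as cutting their target cDNA in vitro. The risk of an artefact reproducing that whole pattern is small.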